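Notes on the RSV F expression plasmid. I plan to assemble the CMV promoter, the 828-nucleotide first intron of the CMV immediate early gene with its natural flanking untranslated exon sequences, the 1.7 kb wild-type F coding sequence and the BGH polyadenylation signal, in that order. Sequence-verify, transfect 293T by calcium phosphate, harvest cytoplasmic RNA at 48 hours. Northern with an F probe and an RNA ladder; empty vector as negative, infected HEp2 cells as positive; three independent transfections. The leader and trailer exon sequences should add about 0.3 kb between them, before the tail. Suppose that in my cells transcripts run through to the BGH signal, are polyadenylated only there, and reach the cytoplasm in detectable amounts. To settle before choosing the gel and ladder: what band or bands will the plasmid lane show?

I'll start by adding up the transcript. The primary RNA contains 0.828 kb of intron, 1.7 kb of F and 0.3 kb of leader and trailer, or about 2.8 kb. Removing the intron leaves 2.0 kb, and a tail of roughly 0.2 kb brings it to 2.2 kb. Premature polyadenylation would normally worry me with wild-type F, but the stated assumption excludes it.

Could the intron do anything besides remove itself? It might be retained, giving about 3.0 kb, or its donor might join a cryptic acceptor within F, giving something shorter. However, it keeps its natural exon flanks and its own acceptor, so normal splicing should dominate. Harvesting cytoplasm also selects against unspliced precursor, although nuclei broken during lysis could contribute a trace.

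Calcium phosphate leaves plenty of plasmid on and inside the cells, and an F probe will bind that too. Empty vector wouldn't reveal this because it lacks F. Carryover would most likely appear as slower bands or a smear, and DNase treatment removes it.

Then there is the RNA I'm loading alongside the message. Abundant 18S rRNA, at about 1.9 kb, runs close enough to distort the band's lower edge, but shouldn't hide it or create a second F species. The ladder needs the same denaturation as the samples for the sizing to hold.

I expect one main band at about 2.2 kb in the plasmid lane, somewhat broad from variation in tail length, with at most a faint unspliced band near 3.0 kb. Empty vector should be blank. Infected cells should show F mRNA at a similar size, roughly 2.0 to 2.1 kb, possibly with larger viral readthrough RNAs. I'd use a 1.2% formaldehyde agarose gel and an RNA ladder spanning about 0.5 to 6 kb, with markers at 2 and 3 kb.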